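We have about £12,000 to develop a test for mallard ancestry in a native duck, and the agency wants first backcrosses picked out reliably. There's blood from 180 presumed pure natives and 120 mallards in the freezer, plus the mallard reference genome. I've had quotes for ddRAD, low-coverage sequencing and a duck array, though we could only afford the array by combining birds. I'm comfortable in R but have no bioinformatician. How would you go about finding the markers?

I'd use ddRAD on individual birds, then turn the best SNPs into a small panel. Individual genotypes expose hybrids among your presumed pure natives, which pooling for the array would hide.

Sequence about 60 natives and 35 mallards from across the range, including any local farm-type mallards, at around 20x per locus. Cap this at half the budget, including paying the provider to align to the mallard genome and deliver a VCF.

In R, keep SNPs called in at least 90% of each species, remove admixed birds using PCA and snmf in LEA, and rank by allele frequency difference. Take about 120, ideally differing by over 0.8, spread across the autosomes and with clean flanking sequence. Aim for 60 to 80 working MassARRAY or amplicon assays, and get that quote first.

First backcrosses average 25% mallard, so this should separate them well from pure natives, though they will overlap with second backcrosses. Validate on birds not used to choose the markers, simulating backcrosses from their genotypes and classifying them in NewHybrids to give the agency honest error rates.

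If your duck is so close to mallard that ddRAD finds few strong markers, use several hundred weaker ones. Low-coverage sequencing is the better start if you already expect that, provided the quote includes analysis.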